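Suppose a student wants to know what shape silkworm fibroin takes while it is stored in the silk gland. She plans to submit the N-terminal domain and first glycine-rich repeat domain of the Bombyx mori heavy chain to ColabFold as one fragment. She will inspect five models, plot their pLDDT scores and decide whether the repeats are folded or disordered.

For this fragment, the sequence search determines the answer. ColabFold's MMseqs2 search leaves the repeats almost unaligned, so AlphaFold2 draws coil, which is no evidence of disorder. Jackhmmer finds hundreds of times more sequences, and the repeats become a consistent β-solenoid with pLDDT around 50.

Keep the repeats unmasked and run Jackhmmer against UniRef90, small BFD and MGnify. Merge the hits, filter at 50% minimum query coverage and 20% minimum identity, and count the non-gap sequences at each position. If the N-terminal domain loses its homologues, first try lowering the coverage threshold. A workable prediction protocol is five models with eight ensemble passes, followed by Amber relaxation. Compare topology across models and independent runs.

Agreement shows only reproducibility, and depth does not establish accuracy, because hits may share nothing beyond amino acid composition. The solenoid broadly fits diffraction and NMR data for pre-spinning silk, but its atomic details are unreliable. The student should give the search method, depth and pLDDT for each domain, and present the solenoid as an alignment-dependent candidate for experimental testing.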